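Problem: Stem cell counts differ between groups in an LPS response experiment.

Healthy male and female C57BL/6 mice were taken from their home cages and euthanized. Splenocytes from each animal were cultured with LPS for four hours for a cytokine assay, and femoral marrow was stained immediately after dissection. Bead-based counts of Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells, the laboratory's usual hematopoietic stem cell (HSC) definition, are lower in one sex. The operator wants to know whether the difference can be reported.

A CD201 gate gives comparable counts as long as the treatment has not changed CD201 expression on the cells being counted. That condition fails in the first hours after a mouse receives LPS, when HSCs lower the marker and seem to disappear. G-CSF and fungal infection can lower it too. Here, LPS went only into spleen cultures. The marrow came from healthy, unchallenged animals and never encountered it, so keep the usual definition and complete the analysis normally.

1. Inspect each acquisition for clogs or unstable flow, and verify compensation with the single-stain controls.
2. Exclude debris, doublets and dead cells, then select lineage-negative cells.
3. Select c-Kit⁺ Sca-1⁺ cells, followed by CD48⁻ CD150⁺ cells.
4. Select CD201⁺ cells against a fluorescence-minus-one control, using the same boundaries for both sexes.
5. Gate the beads separately. Divide final HSC events by bead events, multiply by the number of beads added, and divide by the fraction of the femur's marrow that was stained.
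6. Confirm that enough events were collected. Counting error alone is about 10% with 100 events in the final gate, and it grows as events become fewer.
7. Review viability and total marrow yield for signs of incomplete recovery. Give HSC frequency alongside the absolute count, because bone size and cellularity can differ between sexes.
8. Compare age-matched groups with each mouse as one replicate, and give the difference with its confidence interval.

If the difference survives these ordinary checks, report it as a baseline difference in CD201⁺ phenotypic HSCs per femur. The spleen assay gives no reason to change the marrow gate or add a recovery time point. As with any surface marker count, a claim about repopulating ability would require transplantation.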